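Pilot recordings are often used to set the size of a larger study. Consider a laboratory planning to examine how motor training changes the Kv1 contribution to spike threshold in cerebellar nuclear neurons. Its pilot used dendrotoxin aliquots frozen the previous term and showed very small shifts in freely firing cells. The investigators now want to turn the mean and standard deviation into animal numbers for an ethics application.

Required sample size scales with the inverse square of the effect, so halving the effect roughly quadruples it. Dendrotoxin can shrink effects by losing strength even while frozen. Four weeks is a tentative storage limit, best checked directly. Before calculating, confirm on the same rig that the batch increases spontaneous inhibitory currents in Purkinje cells, or redo the pilot with fresh toxin. Measure threshold after restoring baseline interspike voltage with steady current, since depolarization can obscure the expected 1.5 to 4 mV decrease. Base animal numbers only on measurements meeting both conditions.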